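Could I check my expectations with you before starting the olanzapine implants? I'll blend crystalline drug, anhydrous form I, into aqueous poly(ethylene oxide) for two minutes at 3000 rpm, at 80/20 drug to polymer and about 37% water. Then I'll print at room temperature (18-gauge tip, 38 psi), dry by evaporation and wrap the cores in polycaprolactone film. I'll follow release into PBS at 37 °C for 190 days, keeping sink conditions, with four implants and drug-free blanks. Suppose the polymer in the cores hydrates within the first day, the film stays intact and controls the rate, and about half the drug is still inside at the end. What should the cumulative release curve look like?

Let's walk the drug through each step. Water makes the paste printable, but it could also dissolve olanzapine and redeposit it in another form. We have roughly 50 g of drug per 37 g of water, and its solubility is only tens of micrograms per millilitre. Even if the polymer raised that a hundredfold, well under 1% would dissolve. Two minutes of mixing and room-temperature extrusion are far from melting or hard milling, so substantial amorphisation is unlikely.

Water can also convert form I into hydrates, during drying or later in PBS. That could shift the solubility and therefore our slope. But we still have solid drug maintaining a saturated solution, and the core will be wet from the first day regardless. To bend the whole curve, conversion would have to change solubility substantially and progressively over months. An early adjustment is more likely.

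Next we have the polymer and buffer. Poly(ethylene oxide) can carry peroxides, and olanzapine can oxidise in warm aerated solution. Trace peroxide cannot consume much of an 80% drug load, most of which remains protected as crystals. Released drug is more exposed, so we should replace and assay the medium regularly, protect it from light and confirm recovery with a final mass balance.

Now we can draw the curve. We have saturated solution inside, sink conditions outside and an intact film of constant area and thickness. With half the load remaining, the solid reservoir has not run out, so the flux stays approximately constant. After a short lag for hydration and film equilibration, possibly with a small burst from surface drug, we should see a nearly straight, zero-order line reaching about 50% at day 190. That is roughly 0.26% of the load per day, with no plateau yet.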